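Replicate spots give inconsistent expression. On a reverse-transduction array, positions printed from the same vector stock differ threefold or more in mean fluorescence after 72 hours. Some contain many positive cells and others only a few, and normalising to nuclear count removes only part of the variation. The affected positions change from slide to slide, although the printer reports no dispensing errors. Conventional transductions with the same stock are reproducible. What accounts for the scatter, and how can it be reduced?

The likeliest cause is that spots retain different amounts of infectious vector, with uneven seeding adding to the scatter. Equal droplets can lose different amounts of activity as they dry, or wash off unequally when medium arrives. That fits both the shifting positions and the reproducible conventional transductions. Nuclear normalisation corrects only partly because cell density also changes the dose per cell and the rate of growth.

Start with your existing images. For each spot, measure cell number, percentage positive and median brightness of the positive cells, then plot these by position and print order. Different positive fractions at similar densities implicate vector dose, while fractions that track density implicate seeding. Patches or streaks suggest coating or washing, and a trend with print order suggests evaporation, settling or decay in the source plate.

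For vector loss, use one batch of evenly coated slides, hold printing humidity at about 55 to 65%, and fix the interval between printing and seeding. Compare your current buffer with one containing 0.2 to 0.4 M trehalose, which protects the vector during drying. Keep the source plate cool and covered, and briefly spin out aggregates. Printing several smaller deposits per spot also averages out delivery errors that the printer cannot detect.

For seeding, add a strained single-cell suspension gently, away from the spots, and leave the slide level for 15 minutes before moving it. Aim for cells that are still subconfluent at 72 hours, and enough of them per spot, since ten expected positives will vary by about 30% through chance alone.

On the next run, include an inert fluorescent tracer and image after printing, then count cells a few hours after seeding. Uneven tracer reveals a deposition problem, whereas even tracer and cell counts point to inactivation or wash-off. If scatter persists, use the median of four to six dispersed replicates, exclude sparse spots by a preset rule, and normalise any reporter to a constitutive marker on the same vector.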